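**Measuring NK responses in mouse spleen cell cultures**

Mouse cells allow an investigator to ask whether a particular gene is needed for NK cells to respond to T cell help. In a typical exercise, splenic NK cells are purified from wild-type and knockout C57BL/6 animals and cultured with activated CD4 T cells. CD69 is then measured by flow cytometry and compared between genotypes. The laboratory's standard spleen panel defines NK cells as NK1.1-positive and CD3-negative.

A definition suited to fresh spleen may fail after co-culture. Human NK cells can acquire CD3 from activated T cells, sometimes in a third or more of the population, and can stain weakly for CD4. Negative gates then remove genuine NK cells, probably favouring those that have had little contact. The human evidence is slender, and the extent in mouse cultures should be measured directly.

Identity is therefore best fixed before mixing. Confirm the purity of each NK preparation, label with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. Plate each batch with and without T cells, alongside unlabelled controls of each cell type. Harvest with EDTA and pipetting, and score CD69 among all live, dye-positive singlets. Confirm NK1.1 expression, but allow CD3 and dim CD4 staining. Wide pulses with full T cell brightness suggest cell pairs.

Finally, record for each animal the fraction of labelled cells that the standard gate would remove. If this fraction differs between genotypes, conventional gating could create or conceal an apparent gene effect.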